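A microbiologist naturally assumes that equal colony counts mean equal survival. But add a matrix-digesting enzyme to an antibiotic, and you may split staphylococcal clumps, each of which would have grown as one colony. That probably lifts the count, and can conceal extra killing.

Now run it backwards. A biguanide sanitizer can stick intact bacterial viruses together. Each clump clears just one spot on a bacterial lawn, so the product gets credit for viruses it never destroyed. Either way, you've counted packages without asking what's inside.

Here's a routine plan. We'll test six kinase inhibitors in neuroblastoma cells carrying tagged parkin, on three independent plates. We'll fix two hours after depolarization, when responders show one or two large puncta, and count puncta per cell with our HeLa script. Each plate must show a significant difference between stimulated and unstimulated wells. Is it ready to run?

Notice that we're counting packages again. Once things pile together, the number of piles says little about the amount. Our clump is a heap of parkin-coated mitochondria, and our colony is the spot that the script outlines. A partial inhibitor can make that spot smaller and dimmer while it still scores one, so we'd throw away an active compound. And the plate would pass its check, because going from no spots to one is easy to detect.

So change the readout first. You needn't break up these clumps, since the image shows their size and brightness. Drop the HeLa score as your main measure. Take total punctum area per cell, and mean punctum intensity divided by that of the same cell's remaining cytoplasm. Then add wells with a submaximal stimulus, and confirm that both measures land between your controls.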